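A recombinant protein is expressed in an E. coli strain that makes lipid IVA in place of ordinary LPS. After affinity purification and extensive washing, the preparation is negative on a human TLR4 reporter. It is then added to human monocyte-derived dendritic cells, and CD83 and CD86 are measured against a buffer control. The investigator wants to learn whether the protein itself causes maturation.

The measured response reflects both the protein and whatever accompanied it from the bacteria. Lipid IVA does not trigger human TLR4, but the host still makes lipoproteins, which dendritic cells sense through TLR2. A TLR4-only test is blind to these, and long washing can leave stimulatory material behind.

It follows that cleanup is still needed. Polymyxin B resin can strongly reduce the activity, possibly because lipoproteins associate with lipid IVA and are captured with it.

1. Dialyze into 150 mM NaCl with phosphate at pH 7.4, bring the protein to 1 mg/ml, and keep an untreated reference.
2. Wash 200 µl of resin per milligram of protein twice in endotoxin-free PBS.
3. After checking stability and recovery on a small portion, mix continuously for 8 hours at room temperature.
4. Remove the beads, sterile-filter, measure the concentration again, and freeze aliquots.

Verification requires cells that sense the actual contaminants. Sensitivity to synthetic lipopeptide does not guarantee this, probably because CD14 amplifies the response to the bacterial material. Losing protein would also lower the signal, so concentrations must be equal.

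5. Use THP-1 NF-κB reporters with added TLR4, MD2 and CD14, at 50,000 cells in 100 µl.
6. Titrate treated and untreated protein at matched concentrations spanning the working dose. Include buffer, ultrapure LPS and synthetic lipopeptide.
7. Read fluorescence in viable cells at 24 hours. If the working dose exceeds buffer, repeat with fresh resin or move to mammalian expression.

Finally, reduced activity does not prove complete removal.

8. Attribute maturation to the protein only after confirming it with a mammalian-expressed version or comparing it with an identically processed empty-vector preparation.

Support for these conditions is narrow. The contaminants' identity, protein recovery and dendritic cell responses after treatment remain unsettled, and gel filtration is untested as a substitute.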